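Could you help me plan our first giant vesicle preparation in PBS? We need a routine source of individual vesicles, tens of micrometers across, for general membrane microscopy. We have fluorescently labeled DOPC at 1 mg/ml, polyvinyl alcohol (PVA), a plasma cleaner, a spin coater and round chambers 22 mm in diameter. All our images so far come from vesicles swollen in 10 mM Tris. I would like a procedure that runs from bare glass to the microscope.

The usual approach is to swell the lipid and tap the chamber, but in PBS that releases dense clusters. In your Tris buffer, vesicles close into separate spheres. At physiological salt they still grow large, but remain crowded hemispheres attached to the film. The reason is unsettled, but the practical remedy is to grow fewer and lift them off with mild flow, so steps 2 and 5 matter most.

1. Plasma clean the glass, spin coat it with 5% PVA of molecular weight about 145,000, and dry it at 50°C for 30 minutes.
2. Spread just 5 µl of your stock uniformly across the 22 mm circle. This gives about 1.3 µg/cm² and leaves room between the growing vesicles.
3. Keep the glass under vacuum for at least two hours. Add 1 ml of PBS and leave it at room temperature for about an hour.
4. Carry the chamber carefully to the microscope. Focus on the film and then a few micrometers higher to distinguish crowded domes from separate spheres.
5. Hold a pipette tip just above the surface and gently move 200 µl of buffer in and out. Do not tap. Do not sonicate either, because a few seconds is enough to give smaller vesicles with internal tubules and attached debris.
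6. Treat an observation chamber with 3 mg/ml beta-casein for five minutes so that vesicles will not burst on the glass, and transfer them with a cut tip.

Judge the preparation in that final chamber, where you should find single vesicles of roughly 10–100 µm with no visible defects. Groups of touching rings call for less lipid and fewer knocks. Small or tubule-filled vesicles call for softer handling.

The yield of this procedure has not been quantified, so treat 5 µl as a first setting and adjust it from your own images.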